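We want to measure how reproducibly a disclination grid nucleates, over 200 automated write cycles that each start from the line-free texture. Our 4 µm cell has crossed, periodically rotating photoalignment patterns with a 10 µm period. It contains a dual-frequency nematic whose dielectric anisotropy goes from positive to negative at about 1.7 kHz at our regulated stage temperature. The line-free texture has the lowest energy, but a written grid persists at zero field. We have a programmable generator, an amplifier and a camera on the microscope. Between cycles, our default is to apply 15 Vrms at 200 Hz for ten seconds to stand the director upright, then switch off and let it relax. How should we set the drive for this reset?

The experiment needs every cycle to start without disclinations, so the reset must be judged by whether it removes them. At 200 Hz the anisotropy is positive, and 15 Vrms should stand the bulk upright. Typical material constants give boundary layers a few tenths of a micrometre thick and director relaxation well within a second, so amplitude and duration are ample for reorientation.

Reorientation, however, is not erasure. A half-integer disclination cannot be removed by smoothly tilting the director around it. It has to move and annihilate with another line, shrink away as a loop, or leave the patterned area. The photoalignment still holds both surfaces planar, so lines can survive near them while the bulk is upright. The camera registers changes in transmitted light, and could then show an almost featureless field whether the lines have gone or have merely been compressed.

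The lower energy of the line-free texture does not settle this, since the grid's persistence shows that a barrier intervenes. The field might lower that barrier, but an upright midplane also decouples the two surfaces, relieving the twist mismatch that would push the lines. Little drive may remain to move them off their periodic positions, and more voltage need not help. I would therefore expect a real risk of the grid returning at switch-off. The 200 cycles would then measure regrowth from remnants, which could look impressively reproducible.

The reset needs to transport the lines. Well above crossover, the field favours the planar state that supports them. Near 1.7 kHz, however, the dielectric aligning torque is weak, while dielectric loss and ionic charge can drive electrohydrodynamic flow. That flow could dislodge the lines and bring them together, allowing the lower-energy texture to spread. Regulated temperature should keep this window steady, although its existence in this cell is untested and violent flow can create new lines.

Breaking the grid is thus only half the task, because something must then steer the disordered cell into the right texture. Near crossover the field offers almost no guidance, and fragments left at switch-off could persist just as the grid does. Below crossover it promotes tilt, which is how the director accommodates the crossed patterns without lines. This suggests disturbing the grid first and standing the director upright afterwards.

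Whether the disturbance is really strong enough is an empirical matter, beyond what these facts can settle. Experimental evidence suggests that crossover drive does provoke vigorous director fluctuations that unsettle the lines, and finishing below crossover is needed to recover the line-free state. Flow is only one possible explanation, and the reliability has not been well quantified.

I would program a descending sweep from 5 kHz to 1 kHz at 8 Vrms, lasting tens of seconds, followed without interruption by the ten-second hold at 200 Hz and then switch-off. Watch several resets beforehand, extending the sweep or hold until the grid stays away. During the 200 cycles, take a zero-field image after full relaxation and repeat the reset whenever any periodic patch remains.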